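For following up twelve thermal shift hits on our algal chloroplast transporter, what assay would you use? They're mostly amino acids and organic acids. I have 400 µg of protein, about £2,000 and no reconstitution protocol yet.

I'd use radiolabelled uptake in whole cells, with the other hits as unlabelled competitors. It tests transport without using your protein or needing reconstitution.

1. First, remelt the twelve at 0.1, 1 and 10 mM using pH-adjusted stocks, since acids easily give false hits. Triplicate nanoDSF needs about 120 µg at 0.1 mg/ml. Glycine and alanine can stabilise mitochondrial carriers nonspecifically at 10 mM, and your protein may behave similarly. If you can, borrow transporters with unrelated substrates, ideally from the same family, and favour hits that shift only yours.
2. Express the transporter without its transit peptide in E. coli or Lactococcus lactis, ideally a strain lacking uptake of your best hit.
3. Buy one or two labelled hits, allowing several hundred pounds or more each.
4. Try 10 to 100 µM substrate with washed cells at OD 5, sampling from 30 seconds to 10 minutes. Filter, wash cold and count alongside empty vector controls.
5. Add each competitor at 100-fold excess. Inhibition only suggests binding, so confirm the best by direct uptake.

If expression fails or background is high, move to proteoliposomes. Start with 20 µg protein at 100:1 lipid to protein by weight, removing detergent with Bio-Beads. Preload with 10 to 20 mM substrate, because many plastid transporters are exchangers and look dead without it.

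Without isotope facilities, try complementing an uptake mutant. Solid supported membrane electrophysiology is also good if you can borrow an instrument, but needs vesicles and electrogenic transport.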